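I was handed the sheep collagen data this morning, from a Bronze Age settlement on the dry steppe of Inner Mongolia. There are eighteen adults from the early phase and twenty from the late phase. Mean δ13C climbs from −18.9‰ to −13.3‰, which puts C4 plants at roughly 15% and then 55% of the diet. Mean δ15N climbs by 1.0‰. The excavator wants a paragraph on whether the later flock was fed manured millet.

Nitrogen rose together with C4 intake, and grazing alone can do that. Wild C4 herbs in this region can exceed neighbouring C3 herbs in δ15N by about 2.3‰, or 1–5‰ depending on species. I must first subtract that offset times the dietary shift: 2.3 × 0.40 is about 0.9‰, leaving just 0.1‰. Wild forage could suffice, though millet remains possible. Findings elsewhere are mixed, so I'll also try zero and negative offsets, and compare C4 and C3 plants from the same unmanured local plots before writing.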